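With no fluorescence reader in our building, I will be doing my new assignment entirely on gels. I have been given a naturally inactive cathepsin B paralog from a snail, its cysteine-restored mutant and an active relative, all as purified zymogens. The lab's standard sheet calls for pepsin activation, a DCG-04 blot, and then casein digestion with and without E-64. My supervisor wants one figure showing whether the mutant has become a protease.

I should build the figure around casein digestion by freshly activated mutant, next to identically treated parent. The blot cannot decide the matter, because a revived paralog may bind the probe poorly or destroy itself before labeling. Digestion may also persist in E-64, since replacing the cysteine leaves every other substitution in place.

I will have the casein tubes ready first, with DTT and pepstatin, at a few pH values around 5 to 6. Then I will expose the zymogens to pepsin beads at pH 4 and room temperature, withdrawing portions every minute or two at first. Each gets 10 µM pepstatin A and a spin, then goes directly into casein. Other lanes will hold casein alone, unprocessed mutant, a pepsin-only mock and the active relative.

I can claim rescue if digestion depends on processing, increases with mutant concentration and repeats with a new preparation, while parent and mock leave casein intact. A casein-free lane must show that processed parent survived.

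Little is known about how often restored paralogs resist these reagents, so I will run the probe and inhibitor lanes simply to describe mine.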